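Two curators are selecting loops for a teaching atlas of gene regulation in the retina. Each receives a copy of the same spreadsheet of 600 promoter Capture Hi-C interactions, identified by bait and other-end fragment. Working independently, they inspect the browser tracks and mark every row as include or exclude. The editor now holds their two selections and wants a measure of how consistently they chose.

The natural first move is to match the selections by exact fragment pair, and a simple model shows why it is sound.

Write a called position as x = t + e, where t is the true contact position and e is displacement from sparse sampling. Separately called replicates differ by e1 − e2, often several fragments. They therefore need a tolerance estimated from nearest-call distances, commonly 20 kb, although this cannot isolate an enhancer. Agreement varies with caller and laboratory, so verify that choice on any replicates you compare.

The curators, however, received the same coordinates. Thus e1 = e2, the displacement cancels, and every mismatch reflects judgment. A tolerance would only conceal disagreements about neighboring rows.

Join exactly, and let P be the number of identical decisions divided by 600. If the curators include fractions p and q of the rows, chance agreement is E = pq + (1 − p)(1 − q). Dividing the excess agreement by its possible range above chance gives Cohen's kappa, (P − E)/(1 − E). Report P and kappa, and list the disputed rows.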